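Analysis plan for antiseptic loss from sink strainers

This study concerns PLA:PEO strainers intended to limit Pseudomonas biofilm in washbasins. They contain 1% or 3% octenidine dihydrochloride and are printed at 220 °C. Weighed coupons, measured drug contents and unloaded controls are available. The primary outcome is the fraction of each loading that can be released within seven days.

Leaching is usually measured in water, but printing heat can leave octenidine poorly soluble though active, making a largely releasable load appear almost entirely trapped. The primary medium will therefore be 2 wt% Tween 20. Drug powder will undergo the extrusion conditions plus five minutes at 220 °C, and its solubility will be measured in this medium at the test temperature, 37 °C. Each vessel will hold at least 3 × coupon drug load / heated-drug solubility. Because evidence is limited, unheated powder will be checked too. Parallel water results will be reported separately, as surfactant probably overstates loss in service.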